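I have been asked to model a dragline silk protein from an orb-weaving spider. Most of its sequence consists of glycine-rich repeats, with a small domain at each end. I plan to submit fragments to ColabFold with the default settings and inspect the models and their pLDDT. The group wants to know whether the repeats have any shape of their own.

Before interpreting any coil, I must count the sequences aligned at each repeat position and rerun poorly covered repeats with Jackhmmer. In silkworm fibroin, ColabFold's MMseqs2 search barely aligns the repeats and AlphaFold2 draws coil, whereas Jackhmmer finds hundreds of times more sequences and gives a consistent, low-confidence fold. Spider silk may differ, so I will put one fragment through both searches with identical prediction settings, comparing depth and pLDDT per residue. Coverage does not establish accuracy, so I will report any fold that appears with depth as an alignment-dependent hypothesis.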